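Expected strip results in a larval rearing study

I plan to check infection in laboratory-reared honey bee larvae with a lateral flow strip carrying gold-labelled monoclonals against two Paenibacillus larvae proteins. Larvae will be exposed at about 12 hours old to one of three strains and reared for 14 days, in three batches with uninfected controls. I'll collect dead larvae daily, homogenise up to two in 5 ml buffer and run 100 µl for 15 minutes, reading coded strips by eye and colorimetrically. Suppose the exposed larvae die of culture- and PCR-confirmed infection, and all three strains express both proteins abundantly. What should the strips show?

These larvae will be freshly dead and infected with selected strains, whereas hive samples may be decomposed or carry other variants. That would matter for a claim about field sensitivity, but you are testing your own reared larvae, collected daily, with both targets abundant in every strain. Larvae killed by this infection carry heavy bacterial loads, so 5 ml of buffer should leave ample antigen.

The strips should be positive for all three strains within 15 minutes, showing test and control lines and colorimetric readings above background. Very small larvae that die early may give fainter test lines. Uninfected larvae should show only the control line.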